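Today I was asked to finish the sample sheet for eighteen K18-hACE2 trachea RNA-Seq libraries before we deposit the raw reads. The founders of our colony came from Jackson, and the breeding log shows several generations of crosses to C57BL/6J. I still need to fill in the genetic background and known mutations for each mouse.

The natural first move is to copy "C57BL/6J, Nnt deleted" down the column. But this line started with SJL/J ancestry, and intact Nnt can survive backcrossing in some littermates.

I'll count exact 31-base matches to retained exon 2 and deleted exon 9 in every animal's reads, after checking the exon numbering. Clear support for both excludes pure C57BL/6J. Exon 2 alone indicates homozygous deletion, provided a heterozygote would have yielded comfortably more than five exon 9 hits. Doubtful animals get PCR. Genotype gets its own column, since even the deletion doesn't prove purity.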